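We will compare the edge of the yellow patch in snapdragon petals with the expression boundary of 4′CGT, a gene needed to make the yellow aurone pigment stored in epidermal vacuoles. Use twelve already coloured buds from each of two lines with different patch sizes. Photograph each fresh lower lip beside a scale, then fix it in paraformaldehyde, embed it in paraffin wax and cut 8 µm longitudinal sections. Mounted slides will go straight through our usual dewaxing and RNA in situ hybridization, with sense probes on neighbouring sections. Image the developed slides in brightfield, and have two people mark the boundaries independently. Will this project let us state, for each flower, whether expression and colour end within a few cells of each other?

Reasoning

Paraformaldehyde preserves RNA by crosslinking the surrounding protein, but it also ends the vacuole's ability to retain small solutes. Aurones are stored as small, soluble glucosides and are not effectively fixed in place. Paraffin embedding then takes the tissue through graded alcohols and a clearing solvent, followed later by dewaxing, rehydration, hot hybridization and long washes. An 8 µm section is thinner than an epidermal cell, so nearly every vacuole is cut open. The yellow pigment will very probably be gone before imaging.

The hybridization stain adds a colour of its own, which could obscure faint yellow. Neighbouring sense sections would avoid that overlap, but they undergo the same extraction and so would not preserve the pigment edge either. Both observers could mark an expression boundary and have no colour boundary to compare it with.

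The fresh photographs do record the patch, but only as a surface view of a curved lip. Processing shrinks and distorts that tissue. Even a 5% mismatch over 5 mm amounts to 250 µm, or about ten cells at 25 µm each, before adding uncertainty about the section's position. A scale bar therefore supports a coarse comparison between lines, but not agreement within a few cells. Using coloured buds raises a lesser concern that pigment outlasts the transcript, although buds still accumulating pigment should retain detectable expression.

Could the section itself be photographed at some point before it loses its colour? That would remove the alignment problem, and the slides are already mounted before they are dewaxed. The chemistry gives little reason for hope, so the answer has to come from what has been found experimentally in this tissue. Snapdragon petals can in fact keep their yellow and magenta patterns in wax sections, losing them only with dewaxing and in situ processing. How much pigment stays, and how exactly it holds its position, is not well established.

Sending the slides straight through would thus discard the best colour record, and the present plan is unlikely to resolve a few cells. Image each section while it is still in wax, then overlay its hybridized image using anatomical features, and have the observers mark the two boundaries separately. Take a trial bud through embedding beforehand to see that its yellow edge persists where the fresh tissue showed it. Treat offsets smaller than the overlay error as unresolved. With that trial passed, moderate confidence in a flower-by-flower comparison is justified.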